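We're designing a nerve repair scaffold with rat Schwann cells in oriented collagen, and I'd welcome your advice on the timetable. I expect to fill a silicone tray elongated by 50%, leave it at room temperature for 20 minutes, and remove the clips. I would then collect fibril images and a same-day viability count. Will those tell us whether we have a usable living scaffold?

You will need a later count. Embryonic hippocampal neurons released from that elongation after 30 minutes mostly stain live at two hours, but few survive to day 3. That outcome isn't established for Schwann cells or 20 minutes, so test yours. Late release also buckles fibrils, so remove the clips at about five minutes, once short fibrils are visible. Warm for 30 minutes at 37 °C and add medium. Decide on usability from day 3 live/dead and metabolic readings, relative to an unstretched gel left out only five minutes.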